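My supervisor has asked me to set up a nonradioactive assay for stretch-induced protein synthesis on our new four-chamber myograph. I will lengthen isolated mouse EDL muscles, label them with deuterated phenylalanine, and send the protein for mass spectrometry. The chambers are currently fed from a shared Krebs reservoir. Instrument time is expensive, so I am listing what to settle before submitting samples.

The reservoir comes first: I'll fill it with 25 mM glucose DMEM. Changing detectors won't recover a response the tissue barely makes, and Krebs-Henseleit, even fortified with glucose and 1× MEM amino acids, can leave synthesis apparently unchanged while stretch switches on mTOR. That also rules out commissioning the system by western blot alone. I know of no independent confirmation, so my first submission will be a small stretched-versus-resting batch, allowing for DMEM's unlabeled phenylalanine when calculating precursor enrichment. I'll scale up only if stretch increases label incorporation into protein.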